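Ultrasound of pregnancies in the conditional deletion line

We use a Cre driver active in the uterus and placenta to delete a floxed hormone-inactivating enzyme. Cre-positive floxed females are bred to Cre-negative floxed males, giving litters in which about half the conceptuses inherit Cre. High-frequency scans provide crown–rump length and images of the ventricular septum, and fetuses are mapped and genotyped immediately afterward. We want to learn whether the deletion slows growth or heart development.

The customary control is the Cre-negative fetus in the same horn. However, it occupies the same enzyme-deficient uterus, next to deleted placentas, and may be just as delayed. Matching scans can therefore conceal a litter-wide abnormality.

1. Breed Cre-negative floxed pairs concurrently for every scan age, matching colony, age and parity. These supply pregnancies with no deletion anywhere.

2. Read scans blind, keeping Cre-positive fetuses, their Cre-negative siblings and control-cross fetuses distinct. Combining the negative groups would blur the shared effect.

3. Subtract siblings from Cre-positive fetuses for the effect of inheriting Cre. Subtract control-cross fetuses from siblings for the effect of the pregnancy. Sum these for the overall change.

4. At each age, model cross, genotype, sex and litter size with a random litter term, because fetuses within a dam are not independent.

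5. Scan further litters near term, since an open septum may close late.

6. Report both baselines unless they agree closely with a narrow interval. Shared effects are not established for this line, and these crosses alone cannot identify their source or exclude an effect of Cre itself.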